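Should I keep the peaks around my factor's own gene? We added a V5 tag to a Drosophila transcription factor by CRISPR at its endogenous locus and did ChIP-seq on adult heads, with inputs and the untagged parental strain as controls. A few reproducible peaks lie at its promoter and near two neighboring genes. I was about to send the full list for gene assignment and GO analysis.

Keep them and carry on with your analysis. Peaks around a factor's gene need excluding by default when the tag comes on a BAC or fosmid that the control lacks. The extra DNA maps back to the clone's source interval and can inflate background into calls that survive the controls. Your tag is at the endogenous locus, so both strains have the same number of copies of the region. Apply the same thresholds there as everywhere else, and treat those genes as candidate targets, bearing in mind that binding alone does not establish regulation.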